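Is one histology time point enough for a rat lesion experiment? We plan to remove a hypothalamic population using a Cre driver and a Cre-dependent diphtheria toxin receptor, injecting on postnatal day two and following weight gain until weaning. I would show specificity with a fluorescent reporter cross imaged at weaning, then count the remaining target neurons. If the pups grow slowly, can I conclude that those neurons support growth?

Add reporter animals on day two before drawing that conclusion. The toxin acts on cells that carry the receptor when you inject, and an image taken weeks later may not show them all.

This is a known problem in newborn mice with the thalamic driver Slc6a4-Cre (208Ito). Somatosensory layer 6 is weakly labeled at birth and appears negative within a week, but ablation at birth leaves only around half of its marker-positive neurons. Your rat line may behave differently, so take this as a reason to check.

Survey the reporter at injection age and at weaning, and list every population labeled at either, however dimly. Count each one in lesioned rats with a marker independent of the reporter, using matched regions. Do the same in Cre-negative rats given toxin, and calculate 100 × ablated count / control count. You need the counts because labeled cells are not necessarily lost.

Should a second population be depleted, lesion the hypothalamic target without the driver, and remove the second population separately, to see which affects growth. Treat everything labeled on day two as a possible casualty until its count comes back normal.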